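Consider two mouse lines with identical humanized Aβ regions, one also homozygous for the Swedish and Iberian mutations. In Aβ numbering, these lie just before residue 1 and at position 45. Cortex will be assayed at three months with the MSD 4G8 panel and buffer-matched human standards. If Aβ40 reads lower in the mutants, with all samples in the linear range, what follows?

An antibody is being used to compare mutant and unmutated material. Such comparisons can confuse recognition with quantity when the measured molecule itself differs. The Arctic mutation, for example, lies within the 4G8 epitope and puts absolute readings in doubt, even though that kit is reportedly more sensitive than 6E10 in young Arctic brain.

Here, however, both mutations fall outside residues 1–40. They affect how the precursor is cut, but the released Aβ40 has the same sequence in both lines and in the standard. Read both groups from the ordinary curve, apply the usual statistical test, and conclude from a clear decrease that the mutant extracts contain less Aβ40, counting both the full-length peptide and the N-terminally shortened forms that 4G8 detects.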